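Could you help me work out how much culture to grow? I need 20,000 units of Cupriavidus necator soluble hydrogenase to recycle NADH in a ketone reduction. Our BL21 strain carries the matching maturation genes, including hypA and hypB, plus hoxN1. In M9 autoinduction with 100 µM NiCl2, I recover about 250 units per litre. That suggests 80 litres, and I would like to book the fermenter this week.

Settle the nickel dose before booking, because 80 litres may be a substantial overestimate. In your system, 1 µM usually suffices, while 100 µM can suppress activity and growth. Experience elsewhere is mixed and unexplained, with IPTG-induced regulatory hydrogenase benefiting up to 100 µM despite a permease, so verify this yourself.

Set up three flasks each at 0, 0.3, 1, 5, 25, 100 and 500 µM. Measure growth, U/mg and recovered units per litre. Pick the lowest concentration that maximizes U/mg, then divide 20,000 by its units per litre to size the run.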